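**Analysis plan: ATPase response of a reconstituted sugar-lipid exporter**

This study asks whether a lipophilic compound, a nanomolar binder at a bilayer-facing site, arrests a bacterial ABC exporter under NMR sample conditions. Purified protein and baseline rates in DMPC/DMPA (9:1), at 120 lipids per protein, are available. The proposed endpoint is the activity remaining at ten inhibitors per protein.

We provisionally expect near-control activity at that endpoint. DMPC/DMPA can demand roughly thirtyfold more inhibitor than native-like lipids, possibly by limiting penetration. Because evidence is sparse, our primary analysis will compare it directly with POPE/POPG (4:1) at the same lipid-to-protein ratio. Both titrations will span 1 to at least 300 equivalents, with one-hour room-temperature preincubations and normalization to their respective solvent controls. Responses confined to high doses will be flagged as possible aggregation or membrane disruption. Structural work will use the mixture that preserves basal activity and permits low-dose inhibition.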